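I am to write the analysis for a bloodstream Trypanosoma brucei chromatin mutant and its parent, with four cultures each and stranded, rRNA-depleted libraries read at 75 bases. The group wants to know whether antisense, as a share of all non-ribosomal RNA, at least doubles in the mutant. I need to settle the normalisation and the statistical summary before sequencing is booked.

This figure pools different kinds of transcript, and a sharp rise in a minor kind barely moves a pool. That is probably how depleted libraries, with 10–100 times the baseline antisense of poly(A) libraries, miss the local peaks that follow loss of the DNA base J. To declare termination normal, I would need both preparations.

Something similar may well happen in this mutant. But the pool itself is what I have been asked about. If a 1% fraction rises tenfold, the total really does rise only 9%, and "no doubling" is correct.

I'll keep the depleted libraries, divide antisense reads by all mapped non-ribosomal reads for each culture, and report the mutant-to-parent ratio with its confidence interval against the twofold threshold.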